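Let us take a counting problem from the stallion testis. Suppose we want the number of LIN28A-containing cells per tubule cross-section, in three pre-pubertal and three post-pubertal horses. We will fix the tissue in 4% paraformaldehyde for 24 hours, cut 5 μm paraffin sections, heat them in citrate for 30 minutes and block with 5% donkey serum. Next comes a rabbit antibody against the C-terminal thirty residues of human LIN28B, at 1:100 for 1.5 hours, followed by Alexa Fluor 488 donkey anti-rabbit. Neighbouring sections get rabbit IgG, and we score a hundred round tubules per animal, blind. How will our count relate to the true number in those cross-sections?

Let's draw the two proteins, because we want to count LIN28A and our antibody was raised against LIN28B. They are products of separate genes. They share a cold-shock domain and two zinc knuckles, but LIN28A is about 209 residues long and LIN28B about 250, with a distinct, extended tail. Our thirty-residue peptide comes from the end of that tail, for which LIN28A has no close counterpart. Cross-reaction would need a chance resemblance, which is unlikely, and citrate retrieval cannot expose a sequence that is absent. If the tail is sufficiently conserved in the horse, we will stain LIN28B.

Could that still give us the right number? Only if the two proteins occupied the same cells at both ages. LIN28A is associated with undifferentiated spermatogonia, while LIN28B is separately regulated and may appear in other germ cell stages or somatic cells. Puberty changes that cell mixture greatly, so even the ratio between ages is unsafe. Clean rabbit IgG sections would not warn us, since they test background binding and say nothing about which protein we detect.

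Our count will therefore have no dependable relation to the true LIN28A number. It will most likely represent LIN28B-positive cells, and could be higher, lower or near zero if the horse epitope differs. We should switch to an antibody against a LIN28A-specific region conserved in the horse, check it on cells expressing equine LIN28A or LIN28B, and confirm the tissue pattern by LIN28A in situ hybridisation before counting.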